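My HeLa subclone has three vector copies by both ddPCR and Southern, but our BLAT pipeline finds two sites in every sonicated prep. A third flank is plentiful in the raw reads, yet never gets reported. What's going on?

Most likely your pipeline discards the third flank for failing BLAT's identity cutoff or mapping to several places. Its reads share one sequence, so a local difference from the reference can fail them all together. Pull those reads, trim the LTR and linker, and run their consensus through BWA-MEM, BLAT and RepeatMasker by hand.

One good hit points to a filter, usually on identity or alignment start. Compare 95%, 80% and no cutoff, lowering BLAT's own minIdentity too. Looser settings add noise, so filter on mapping quality and an intact junction, and check for three sites near a third each.

Many equally good hits mean a repeat or segmental duplication. Longer fragments with paired reads may reach unique sequence; otherwise use inverse PCR or targeted long reads.

No hit suggests sequence missing from your reference, so try T2T-CHM13 and HPV18, which HeLa carries. A vector match means an internal LTR read or a tandem junction, the latter explaining three copies at two sites.

Confirm any candidate by junction PCR against parental HeLa. Even unplaced, the flank works as a clone marker.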